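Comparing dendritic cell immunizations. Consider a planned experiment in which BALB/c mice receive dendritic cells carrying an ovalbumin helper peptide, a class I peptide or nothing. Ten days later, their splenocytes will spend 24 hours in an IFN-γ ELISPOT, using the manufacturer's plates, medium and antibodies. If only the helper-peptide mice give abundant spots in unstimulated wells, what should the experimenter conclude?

The result does not establish that the cells were active in the mouse. Proprietary kit medium can give high background in one immunization group while leaving the others clean.

Divide cells from high-background and clean mice between kit medium and serum-free base RPMI, and incubate for 24 hours with and without peptide. Simply subtracting the background would underestimate recall if the same cells secrete under both conditions. When background drops only in RPMI and the peptide response remains, call the background medium-dependent and measure all three groups in RPMI.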